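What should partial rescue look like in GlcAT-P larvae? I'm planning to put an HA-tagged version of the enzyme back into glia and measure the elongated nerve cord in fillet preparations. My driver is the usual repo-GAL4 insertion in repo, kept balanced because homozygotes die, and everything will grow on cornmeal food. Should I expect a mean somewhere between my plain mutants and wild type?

You are comparing animals that contain an expression system with animals that have none of it. Installing a system can matter quite apart from what it expresses, and that comparison lumps the two together. There is a nice example in drug screening, where tightly coupling an enzyme to a rapidly destroyed reporter protects the reporter even if the enzyme can't work. The coupling may simply shield it.

For you, the installation is a transposon sitting in a gene essential to glia. It happens to aggravate this mutant, with one copy lengthening the cord by something approaching half. That rests on little data, and repo dosage is a possible cause rather than a proven one. But it means that partial rescue could land below, on or above your plain mutants, and you would call two of those outcomes failure.

The interval to look in runs from wild type (W) to mutants carrying the same driver (D). Make D with one copy of the driver chromosome used in your rescue larvae (R), and keep Tubby balancers out of everything you measure. Report D − R with a confidence interval, and calculate the fraction rescued as (D − R)/(D − W). Since a partial correction may only undo the driver's contribution, describe it as rescue relative to driver-carrying mutants.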